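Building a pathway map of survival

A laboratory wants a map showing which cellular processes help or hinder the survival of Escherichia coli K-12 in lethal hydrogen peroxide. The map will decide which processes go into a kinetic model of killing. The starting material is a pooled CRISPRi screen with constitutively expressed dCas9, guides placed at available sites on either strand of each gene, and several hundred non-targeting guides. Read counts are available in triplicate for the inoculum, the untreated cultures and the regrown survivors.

A pathway map inherits the gaps in its gene scores. The usual scores use only guides that pair with the coding strand, because these repress strongly. With constitutive dCas9, however, strong guides against ribosomal genes disappear before treatment, so translation can be left off the map altogether.

Recover these genes through their template-strand guides, which act as partial loss-of-function alleles. Their mild repression does little to most genes, but ribosomal genes are so sensitive to dosage that the cells show a phenotype while remaining in the pool.

1. Label every guide by strand, and never average the two classes together.
2. Build the null from the non-targeting guides. Adding template-strand guides would contaminate it with real effects.
3. Convert counts to frequencies. Calculate baseline fitness as log2(untreated/initial) and stress response as log2(stressed/untreated).
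4. Set a count cutoff where replicate agreement deteriorates. Score a gene with coding-strand guides if at least two pass in the untreated sample.
5. For essential genes whose strong guides have vanished, use template-strand guides and label the scores accordingly.
6. Average the chosen guides and calculate Z = (gene mean − null mean)/null standard deviation. Compare them with null guides by a Mann-Whitney test, correcting for multiple testing.
7. Plot template-strand responses by functional class, because the inactive majority can conceal a shift in one pathway.

Expect translation to shift toward survival, probably through slower metabolism or persistence. Cell wall and replication knockdowns often go the other way. The direct evidence comes from antibiotics in one species, so measure the shift for peroxide before modeling it.

Look for a modest baseline cost as support for real knockdown. Slow growers can also appear enriched because the untreated pool doubles more often, so confirm protection by absolute colony counts. Use inducible knockdowns tuned to about 50–90% of unstressed control fitness, preferably in genes last in their operons.

Finally, draw strong and mild knockdowns as separate layers of the map, marking flat template-strand results as unresolved.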